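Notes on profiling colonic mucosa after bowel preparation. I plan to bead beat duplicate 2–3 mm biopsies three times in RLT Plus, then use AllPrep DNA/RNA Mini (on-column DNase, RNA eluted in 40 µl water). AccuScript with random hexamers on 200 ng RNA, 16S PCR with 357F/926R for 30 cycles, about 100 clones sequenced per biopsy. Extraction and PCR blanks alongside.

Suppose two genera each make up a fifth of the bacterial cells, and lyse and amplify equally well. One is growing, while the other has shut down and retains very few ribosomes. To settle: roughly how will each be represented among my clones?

My template is reverse-transcribed 16S rRNA, so I am sampling ribosomes. As a rough estimate, a growing cell holds ten thousand, while a deeply shut-down one might keep a hundred. Equal cell numbers should therefore give very unequal clone counts.

If I nevertheless found the two genera equally represented, with clean blanks, what could have gone wrong? I would look first at genomic DNA in the RNA, since it comes from the biopsy and neither blank would reveal it. But each genome carries only about one to fifteen 16S genes. The AllPrep DNA column removes most of those, and DNase removes most of the remainder. Even if 1% survived, that would be roughly 0.05 copies per cell, against a thousand cDNA copies per growing cell at just 10% reverse transcription efficiency. To level the genera, reverse transcription would have to fail almost completely, and then I would expect little product. A no-RT reaction would check this cheaply, but it is an unlikely explanation here.

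Could too little bacterial template distort the counts, given that my 200 ng is mostly human after bowel preparation? Even a bacterial share of 0.01% gives 20 pg, or millions of 16S molecules. The real sampling limit is my hundred clones: a genus supplying 0.5% of the templates would be missed about 60% of the time.

I therefore expect the growing genus to be well represented, probably above twenty clones, and the shut-down genus to give none or perhaps one. The growing genus would give about 25 clones if the remaining three fifths of the cells were equally rich in ribosomes, and about 50 if they averaged a third as many. The dormant genus will look rare or absent despite being a fifth of the cells, and I could recover it from the AllPrep DNA fraction, where the two should be comparable after allowing for gene copy number.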